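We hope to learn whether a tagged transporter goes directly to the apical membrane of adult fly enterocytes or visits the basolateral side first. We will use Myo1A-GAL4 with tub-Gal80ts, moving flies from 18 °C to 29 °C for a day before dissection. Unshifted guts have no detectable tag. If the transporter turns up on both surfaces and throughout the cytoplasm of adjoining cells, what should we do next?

Leaky expression before the shift would be most people's concern, but your unshifted guts argue against it.

The difficulty is that you are asking about order while sampling long after the start. The time allowed for a derepressed tissue to stain well can greatly exceed what its earliest cells need, probably because cells are released unevenly. By the time all are bright, protein of many ages is superimposed.

After a day, a basolateral signal could be either a stopover or a final destination, and could belong to either of two touching cells. You might wrongly decide that the route cannot be resolved with this stock.

Try a far briefer release. Two hours suffices in hh-GAL4 wing discs to reveal tagged Notch in lone cells, while it is still in perinuclear endoplasmic reticulum puncta. I suspect that the gut has a similar window, but you will need to check.

Warm flies to 29 °C for two hours, dissect a group at once, and take full-depth stacks at high magnification with a calnexin co-stain. Adjust the pulse upward if nothing is labelled and downward if positive cells adjoin. When you have isolated cells with protein still around the nucleus, return flies to 18 °C after that pulse and fix hourly, initially for four hours, to see which surface is labelled first.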